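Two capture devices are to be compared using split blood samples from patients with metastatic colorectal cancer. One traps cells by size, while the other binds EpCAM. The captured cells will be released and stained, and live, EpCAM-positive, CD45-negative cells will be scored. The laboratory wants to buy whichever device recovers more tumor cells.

**1. Why could this scoring rule pick the wrong device?**

It ignores tumor cells that stain for CD45. In metastatic colorectal cancer, some cells positive for both EpCAM and CD45 have copy-number alterations, which distinguish them from leukocytes. A device that captures them gets no credit, so the ranking could shift if the devices differ in that respect.

**2. How should the captured cells be scored?**

Avoid CD45 depletion and block Fc receptors. Identify leukocytes with a single lineage color combining CD3, CD14, CD16, CD19, CD20 and CD56. Select live, EpCAM-positive cells lacking that color, then split them by CD45. The rescue is incomplete, and nobody has measured its losses or purity, so image the cells and run healthy blood through both devices for background.

**3. Can EpCAM-positive events with the lineage color be dropped?**

They need inspection first. Some are leukocytes or doublets, but certain breast cancer cells in blood carry CD3 or CD14. Image them separately, ideally adding copy-number profiling, and choose the device on its checked yield from both groups.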